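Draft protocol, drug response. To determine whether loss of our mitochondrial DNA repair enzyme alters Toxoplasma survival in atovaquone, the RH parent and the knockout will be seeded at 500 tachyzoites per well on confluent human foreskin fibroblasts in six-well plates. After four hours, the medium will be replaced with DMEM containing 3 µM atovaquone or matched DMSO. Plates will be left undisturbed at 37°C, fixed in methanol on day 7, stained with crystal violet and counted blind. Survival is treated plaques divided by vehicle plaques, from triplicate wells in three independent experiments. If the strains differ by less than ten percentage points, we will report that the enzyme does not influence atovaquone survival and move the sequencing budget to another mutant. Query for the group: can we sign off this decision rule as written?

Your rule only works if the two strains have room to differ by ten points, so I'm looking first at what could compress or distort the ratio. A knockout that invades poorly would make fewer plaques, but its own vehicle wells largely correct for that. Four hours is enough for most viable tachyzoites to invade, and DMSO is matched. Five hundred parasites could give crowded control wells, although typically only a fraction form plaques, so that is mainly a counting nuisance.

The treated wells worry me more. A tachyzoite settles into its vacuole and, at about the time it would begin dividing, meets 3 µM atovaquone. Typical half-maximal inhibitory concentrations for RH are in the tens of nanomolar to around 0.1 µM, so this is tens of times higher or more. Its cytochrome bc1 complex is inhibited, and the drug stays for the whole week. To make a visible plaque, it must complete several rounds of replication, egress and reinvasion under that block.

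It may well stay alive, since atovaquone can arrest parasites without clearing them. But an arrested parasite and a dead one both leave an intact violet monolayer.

So does a parasite that is still dividing, only too slowly to clear a visible patch in a week. Seven days suits untreated RH, and I have no reason to assume it suits a drugged one. Both strains could score zero and satisfy your rule while differing greatly in survival.

Reasoning shows that slow survivors would be missed, but it cannot tell me whether they exist at this dose or how long they need. That part rests on limited experimental evidence. Parasites with defective mitochondrial DNA repair can persist in 3 µM atovaquone, show no plaques at day 7 and produce countable ones by about day 12. Your knockout may differ, but the assay has to allow for it.

So no, don't sign it off. Keep the dose, leave the drug on and fix the treated wells of both strains together at about day 12. Put the vehicle wells on separate plates and fix them at days 5 to 7, before their plaques merge. At day 7, inspect a spare treated plate at high magnification, where clusters of healthy vacuoles without clearing would reveal survivors that need longer. Hold the sequencing budget until you have the late counts, and treat two sets of empty wells as inconclusive.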